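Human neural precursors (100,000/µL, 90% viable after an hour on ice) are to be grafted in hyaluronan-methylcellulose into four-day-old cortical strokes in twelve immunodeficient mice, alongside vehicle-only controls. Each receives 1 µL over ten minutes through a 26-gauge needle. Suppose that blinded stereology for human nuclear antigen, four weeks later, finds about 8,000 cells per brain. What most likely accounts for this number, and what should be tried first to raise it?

I start with about 90,000 live cells, so 8,000 represents roughly 9% net recovery, or less true survival if some have divided.

Could the needle be killing them? At 0.1 µL per minute through a bore of roughly 0.25 mm, wall shear is only around one per second, far too gentle to rupture cells. Settling or reflux could reduce the delivered dose, but would have to remove about nine tenths of it to explain the count. With a gel carrier and slow injection, I expect a much smaller loss.

That leaves the destination. Freshly dissociated cells enter poorly perfused tissue full of debris and activated phagocytes, in a gel offering little adhesion. Immunodeficiency limits rejection but does not remove those stresses.

I therefore think death in the first few days after grafting most likely accounts for the number, which is unremarkable for this kind of transplant. I would first try placing the cells in perfused peri-infarct tissue, compared with the current placement, and count a few brains immediately and at three days to confirm when the loss occurs. Trophic support or later grafting would come next, ahead of changing the needle or increasing the dose.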